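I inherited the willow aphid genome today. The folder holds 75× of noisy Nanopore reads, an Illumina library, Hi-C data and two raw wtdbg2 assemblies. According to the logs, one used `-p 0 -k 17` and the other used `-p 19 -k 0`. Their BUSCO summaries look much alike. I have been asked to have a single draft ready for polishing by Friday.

Before I choose, I need to know whether those summaries count the same genes. Ordinary and homopolymer-compressed seeds can assemble different regions well, so the runner-up may hold something I need. I'll compare complete BUSCO identifiers and align the drafts to look for bridged breaks. If they complement each other, I'll combine them in quickmerge with the more complete draft as query. A gain isn't guaranteed, so I'll assess all three before polishing. The combination must beat both inputs on completeness and contiguity without inflating duplication or size.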